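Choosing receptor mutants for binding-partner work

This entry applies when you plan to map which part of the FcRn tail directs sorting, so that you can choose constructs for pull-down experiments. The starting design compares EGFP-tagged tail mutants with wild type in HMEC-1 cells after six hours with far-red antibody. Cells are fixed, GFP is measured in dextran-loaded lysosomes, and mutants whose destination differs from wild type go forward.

FcRn-EGFP can escape detection in fixed, ligand-filled lysosomes marked by dextran, yet appear with its ligand in LAMP-1 compartments of permeabilized cells. Neutral storage buffer does not prevent this. Constructs with different destinations could thus look equally dark, spoiling your selection.

Steps 3 and 4 matter most. They have worked together, but their separate contributions have not been tested. Acid remaining after fixation may quench GFP, or the tag may be digested in mature lysosomes while surviving in late endosomes.

1. Prepare each construct with and without ligand, plus untransfected cells. These reveal baseline localization and fluorescence unrelated to GFP.
2. Fix with 3.4% paraformaldehyde for 15 minutes at room temperature to hold proteins in place.
3. Incubate in neutral PBS with 0.25 mg/mL saponin for 20 minutes at room temperature. This opens membranes to buffer and antibodies.
4. Add anti-LAMP-1 at 10 μg/mL, then fluorescent secondary in 0.25 mg/mL saponin. The detergent stays because its effect is reversible.
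5. Image in neutral buffer, since acid dims GFP.
6. Score GFP with ligand in LAMP-1 structures. Record these as "late endosomes/lysosomes", because the stain cannot tell them apart.
7. If selection depends on lysosomes proper, fix separate cells loaded with red fixable dextran and far-red ligand. Image the same double-positive lysosomes before and after saponin, with settings unchanged and background subtracted. Include equally loaded no-saponin and untransfected controls. A gain beyond both demonstrates masking of some kind, so score only after permeabilization.
8. If there is no gain, try earlier fixation or lysosomal protease inhibitors, again with saponin. Digested and recycled receptor both leave no signal.
9. Choose mutants by how their permeabilized samples differ from wild type, and never enter "recycled" or "degraded" in the record solely because GFP is absent.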